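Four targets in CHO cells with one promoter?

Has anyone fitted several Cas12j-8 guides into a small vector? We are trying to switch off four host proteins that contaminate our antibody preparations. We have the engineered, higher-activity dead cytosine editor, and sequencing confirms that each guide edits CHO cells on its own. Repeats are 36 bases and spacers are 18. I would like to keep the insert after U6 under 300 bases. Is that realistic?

It fits if you simply alternate repeat and spacer four times and then terminate. You need 4 × (36 + 18) bases and roughly seven more for initiation and termination, so about 223 plus cloning ends.

You may hear that dead Cas12j must have tRNAs, because its RuvC site does the guide processing in vitro. Three tRNAs would add some 210 bases and break your limit. They may also be unnecessary: in HEK293T cells, your kind of editor handles three guides joined by repeats alone about as well as separate ones, and remains effective without a terminal ribozyme.

Four guides and hamster cells both go beyond the modest evidence, so run a replicated check. Keeping editor and total guide DNA fixed, compare the array, the four singles and a blend of those plasmids. Take array-to-control editing ratios at identical positions.

If the array keeps up with the blend, use it. If both underperform the singles, consider guide dose or limiting editor. Redesign only when the array alone is worse. Reordering, an extra end repeat or a 3′ ribozyme are reasonable but unproven first tries, followed by internal processing elements.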